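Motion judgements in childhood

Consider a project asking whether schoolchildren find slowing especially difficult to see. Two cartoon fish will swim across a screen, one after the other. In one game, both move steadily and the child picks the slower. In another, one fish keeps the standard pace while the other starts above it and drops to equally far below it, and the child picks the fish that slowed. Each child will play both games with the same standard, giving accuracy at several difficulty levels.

The games need a common ruler, which is the speed difference between the fish. A fish dropping from V + d to V − d loses 2d, although it is only ever d away from its companion. Under equal, independent Gaussian noise, scoring the entire drop yields 1.41 to 2 times the steady threshold with no loss of sensitivity at all. The factor of two between scorings is arithmetic. For children watching sideways slowing, a misleading gap is something to anticipate and check by tabulating both scores.

Fit the slowing game against standard minus final speed, and the steady game against standard minus test speed. Take both thresholds at 75% correct, divide the first by the second, and attach a confidence interval. List the entire drop separately.

A ratio near 1 signifies equal sensitivity provided that children compare the fishes' starting or finishing speeds. If their performance persists when base pace varies widely between fish, they are more plausibly using the drop itself. Describe slowing as especially difficult only when the ratio's interval sits above 1.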